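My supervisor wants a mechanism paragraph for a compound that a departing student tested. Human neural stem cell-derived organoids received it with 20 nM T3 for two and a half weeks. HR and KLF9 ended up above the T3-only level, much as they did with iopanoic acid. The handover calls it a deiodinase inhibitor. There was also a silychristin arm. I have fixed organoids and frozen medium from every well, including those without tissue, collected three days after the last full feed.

Can I rule out transport because the genes went up? No, long exposure to silychristin with T3 can raise them too. Resemblance to iopanoic acid on a qPCR plot leaves both mechanisms open and proves neither.

I'll send the medium for LC-MS/MS of T3, 3,3′-T2 and 3′-T1. First I need evidence of any inhibition. Dividing each well's T3 by the tissue-free value and subtracting from one gives its depletion. The reference drugs should bring that clearly below T3 alone, and our compound must do likewise. I'll examine the fixed organoids for shrinkage and apoptosis, which could mimic the effect.

Next comes the metabolite balance, T2 / (T2 + T1). I'd expect somewhat under half with T3 alone or silychristin, and nearly all T2 with iopanoic acid. If our compound cuts depletion but preserves the balance, I'll write that it probably inhibits transport. If T2 dominates, the handover gains support.

My wording will stay cautious. These signatures come from a single laboratory using high doses, and my own reference wells must reproduce them first.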